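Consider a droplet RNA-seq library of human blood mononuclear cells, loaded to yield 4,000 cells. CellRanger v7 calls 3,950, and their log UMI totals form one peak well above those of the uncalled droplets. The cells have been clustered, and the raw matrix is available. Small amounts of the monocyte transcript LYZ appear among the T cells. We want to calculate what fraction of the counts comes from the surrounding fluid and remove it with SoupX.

Each cell is captured with some dissolved RNA. If a cluster has N UMIs, a fraction r is ambient, and a marker it never expresses makes up a share s of ambient RNA, we expect m = rNs marker counts. Hence r = m/(Ns).

Empty droplets give r near one, so estimates can rise when surplus, low-UMI barcodes are called as cells. Here the calls match the loading and have no low peak, so no cap or trimming is needed. Run `autoEstCont` with the existing clusters and both matrices, inspect the estimate, and apply `adjustCounts`.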